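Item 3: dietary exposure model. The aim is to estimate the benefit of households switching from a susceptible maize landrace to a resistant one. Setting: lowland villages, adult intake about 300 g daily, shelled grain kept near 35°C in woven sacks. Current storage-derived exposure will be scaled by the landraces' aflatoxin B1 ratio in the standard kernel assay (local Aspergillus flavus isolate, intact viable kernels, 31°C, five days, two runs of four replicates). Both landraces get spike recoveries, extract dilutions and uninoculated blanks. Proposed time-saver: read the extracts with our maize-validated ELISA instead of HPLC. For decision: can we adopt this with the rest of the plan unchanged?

The ELISA registers antibody binding in an extract, which is converted to an aflatoxin B1 concentration. Pigments or other components could bias that reading differently in the two landraces, but the kit is validated for maize, and spike recoveries, dilutions and blanks cover both. Cross-reaction with related aflatoxins should matter little with a single A. flavus isolate producing mainly B1. HPLC would probably give much the same ratio.

That ratio, however, describes toxin made in intact, living kernels over five days at 31°C. The model uses it to describe toxin accumulating in shelled grain held in sacks near 35°C, presumably for weeks or months. Nothing in the plan shows that the two are equal. Kernel resistance can depend on an unbroken seed coat and on defenses mounted by living tissue. Shelling and insects breach the coat, while hot storage erodes viability, especially when woven sacks admit enough moisture for mold to grow. Toxin production is also sensitive to temperature in this range. These effects need not cancel in a ratio, because the resistant landrace has more protection to lose.

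Its advantage may persist, but there is a real risk that it shrinks in the very grain that contributes most to exposure. The model would then overstate the benefit of switching, however accurately the extracts were read. More replicates of the standard assay would not expose this error.

Adopt the ELISA, but do not leave the rest unchanged. Add one comparison in which both landraces are shelled as households shell them, aged for a typical storage period under village conditions, and then challenged at 35°C and realistic moisture without selecting for intact or viable kernels. If the ratio agrees with the standard assay, keep the planned scaling. If it differs, use the stored-grain ratio for that part of the year's consumption, even if the estimated benefit largely disappears.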